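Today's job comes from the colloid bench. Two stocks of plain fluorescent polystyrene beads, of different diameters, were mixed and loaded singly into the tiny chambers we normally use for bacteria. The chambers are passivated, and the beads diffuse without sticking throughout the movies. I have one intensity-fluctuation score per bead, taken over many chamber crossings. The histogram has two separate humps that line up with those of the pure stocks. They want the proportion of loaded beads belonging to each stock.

A score for a whole movie identifies a kind of object only if the object keeps the same behavior over time. Flagellated bacteria in these chambers can break that condition by alternating between vigorous movement and long lulls. With them, I would calculate fluctuations in sliding windows and distinguish cells that remain slow from those passing through a lull.

Here I have passive beads that do not stick. Their diameters are fixed, they have no propulsion to interrupt, and each movie samples the chamber many times over. Nothing would carry a bead from one hump to the other, so the existing scores will do.

I'll fit a two-Gaussian mixture, inspect it against the histogram, and name each component by the pure stock it matches. The two weights are the requested proportions. Resampling beads and refitting will give me error bars. I'll label the answer as the composition of the loaded beads, since one size may enter the chambers more readily than the other.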